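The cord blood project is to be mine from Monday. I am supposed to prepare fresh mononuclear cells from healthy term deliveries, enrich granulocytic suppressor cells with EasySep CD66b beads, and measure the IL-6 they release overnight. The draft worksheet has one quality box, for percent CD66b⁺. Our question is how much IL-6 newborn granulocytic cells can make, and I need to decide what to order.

A supernatant pools everything in the well, so I need to know what I am plating. In adults with surgical sepsis, this selection from fresh blood mononuclear cells brings CD66b-low CD14⁺ monocytic cells along with the granulocytes. Whether cord blood does the same is unsettled. If so, I could credit granulocytes with monocytic IL-6.

I will order a CD14 antibody and stain a few Fc-blocked products for viability, CD14 and CD66b. My live singlet gate must leave room for monocytes, and I will count CD14⁺ cells even where their CD66b fades into background. Monocytes can make plenty of IL-6, so a small share could matter. If it does, I will report both shares and call the secretion that of a mixture. For a granulocyte answer, I would first try removing CD14⁺ cells before selection.

My benchmate asks, "Can you count on that cleaning it up?"

No, I can't. It could leave monocytic cells behind, or lose or activate granulocytes. I will stain first, pilot depletion if needed, and adopt it only if composition, recovery and activation are acceptable.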